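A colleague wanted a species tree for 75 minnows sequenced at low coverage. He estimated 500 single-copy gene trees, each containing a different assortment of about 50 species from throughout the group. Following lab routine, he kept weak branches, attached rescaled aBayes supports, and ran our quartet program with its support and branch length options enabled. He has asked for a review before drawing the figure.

Hybrid weighted ASTRAL, the standard choice he used, has a weakness: it can fall behind ASTRAL-III once scattered absences reach about 80% per gene. That would warrant running Asteroid and unweighted ASTER together with ASTRAL-III. His genes, though, lack only a third of the species, a level at which weighting generally wins. Nor are they limited to individual clades, which would make support-weighted ASTRID preferable. Shallow sequencing alone gives no reason to change methods. The analysis is appropriate, and he can draw the figure.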